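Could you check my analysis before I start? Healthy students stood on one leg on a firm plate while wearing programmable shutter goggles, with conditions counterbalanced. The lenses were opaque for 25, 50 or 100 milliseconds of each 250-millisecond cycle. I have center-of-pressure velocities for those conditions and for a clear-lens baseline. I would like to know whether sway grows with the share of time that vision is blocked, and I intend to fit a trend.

Go ahead with the trend. Goggle levels fail as an ordered dose when a longer opaque interval also lengthens the cycle, so that more occlusion comes with slower flicker. Your cycle always lasts 250 milliseconds, which holds flicker at 4 Hz while occlusion rises through 10%, 20% and 40%.

Calculate each student's change as 100 × (condition − baseline) / baseline. Regress it on occlusion in a mixed model with a random intercept for student, check the residuals for curvature, and report the slope with its confidence interval as the effect of occlusion at 4 Hz.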